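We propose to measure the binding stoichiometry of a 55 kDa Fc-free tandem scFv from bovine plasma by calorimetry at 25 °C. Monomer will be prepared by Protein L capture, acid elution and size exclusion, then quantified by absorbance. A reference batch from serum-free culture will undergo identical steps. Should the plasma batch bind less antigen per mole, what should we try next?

Acid damage is the obvious worry, but both batches receive the same elution. I am more concerned that everything of one size is counted as product, since indistinguishable neighbours swell such totals. Blots of the cell-death protein gasdermin D similarly overstate activation when a second, nearly equal fragment is measured with the pore-forming one. Here, extra protein would make sound product look partly inactive.

Contrary to binding charts, Protein L eluates from bovine plasma can contain IgG, albumin–product complexes and a 50 kDa kappa species that coelutes with monomer. Please propose a Protein G step before sizing, in PBS at pH 7.2, retaining the flow-through: IgG binds and your Fc-free fragment passes. This may leave kappa chains, so silver-stain 500 ng per fraction, with and without reduction, looking for a shift from 50 to 25 kDa. Repeat the titration with the cleanest fractions, excluding the dimer shoulder.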